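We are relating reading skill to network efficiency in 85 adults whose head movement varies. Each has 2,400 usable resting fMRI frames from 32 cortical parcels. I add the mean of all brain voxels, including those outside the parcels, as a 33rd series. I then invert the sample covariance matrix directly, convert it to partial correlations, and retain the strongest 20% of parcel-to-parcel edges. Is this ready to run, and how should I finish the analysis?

You invert the sample covariance directly, with no penalty and far more frames than series. In that setting, conditioning on the 33rd series gives exactly the same parcel-to-parcel partial correlations as regressing it out of every parcel first. Your construction is fine.

The trouble with an added global series arises under graphical lasso. There it does essentially nothing for the motion dependence of graphs at around 5–25% density, while regression before fitting helps. Shrinkage of the global node's edges is a possible, unproven explanation. Your estimator shrinks nothing, so continue as planned.

1. Clean all 33 series identically, removing drift, white matter and cerebrospinal fluid signals, and 24 motion terms. Those are the six realignment parameters, their values one frame earlier, and the squares of both sets.

2. Confirm that the covariance matrix is well conditioned. An average of the parcels themselves would make it singular, but yours includes other tissue.

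3. Invert it to obtain P, and calculate each partial correlation as r_ij = −P_ij / √(P_ii·P_jj).

4. Drop the global row and column after inversion. Keep the strongest 99 of the 496 parcel pairs, treating negative values by the same rule for everyone, and compute efficiency. Repeat at neighboring densities to see whether the conclusion depends on your cutoff.

5. Correlate efficiency with mean framewise displacement as routine quality control. Conditioning correctly on the global signal does not guarantee that every motion effect is gone.

6. Fit efficiency ~ reading score + mean displacement + mean connectivity, using each adult's average pairwise correlation for the last term. Report whether reading score tracks movement, because adjustment could then absorb a real association.

7. Repeat without the 33rd series as a sensitivity analysis, since removing global variance can alter differences between people.

A separate global regression stage would only reproduce the edges you already have.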